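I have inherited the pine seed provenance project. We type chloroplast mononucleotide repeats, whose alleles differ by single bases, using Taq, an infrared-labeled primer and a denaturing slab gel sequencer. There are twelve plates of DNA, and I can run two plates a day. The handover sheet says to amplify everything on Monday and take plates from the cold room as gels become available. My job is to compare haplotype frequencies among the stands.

Taq does not necessarily stop once it has added its usual A. Left in reaction buffer, even at 4°C, it can put on another base, gradually turning band N into N+1. For my markers, that is exactly where the next real allele runs. Following the sheet could make Saturday's stands look different from Monday's, and a completely shifted band would give no warning.

So my priority is to add three volumes of formamide to every reaction directly after cycling. Freezing at −20°C or adding EDTA to about 3 mM would also serve. Adding formamide on loading day is too late.

I will run reference trees on Monday, then load their treated and untreated aliquots side by side on Saturday. From lane profile heights, I will calculate H(N+1)/[H(N) + H(N+1)] and look for an increase restricted to untreated product. I cannot assume our mix behaves like the few STR kits for which there is evidence.

I will also keep enzyme and final extension just sufficient for tailing, since more encourages overshoot. Anything that has shifted gets reamplified.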